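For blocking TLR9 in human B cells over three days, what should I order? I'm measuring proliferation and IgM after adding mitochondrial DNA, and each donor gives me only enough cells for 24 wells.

I'd order the inhibitory oligo ODN 2088, its matched control and ODN 2006 as your positive TLR9 stimulus, all available from InvivoGen. Add CellTrace Violet and a sensitive human IgM ELISA so that each well gives both readouts.

Plate 50,000 to 100,000 labelled B cells in 200 µL in round-bottom wells, adding inhibitor an hour before stimulation. One dose normally covers three days. Run these eight conditions in triplicate:

1. Medium alone
2. Mitochondrial DNA
3. Mitochondrial DNA plus inhibitor
4. Mitochondrial DNA plus control oligo
5. ODN 2006
6. ODN 2006 plus inhibitor
7. Inhibitor alone
8. Control oligo alone

Start around 1 µM inhibitor or control, 0.25 µM ODN 2006 and 1 to 10 µg/mL low-endotoxin mitochondrial DNA. Spend your first donor on titration, taking the inhibitor up to 5 µM, and include a viability dye. Dropping to duplicates later frees wells for CD40L plus IL-21 with and without inhibitor, which checks for general suppression.

For confirmation with a different chemistry, hydroxychloroquine is cheap, although it also blocks TLR7. I'd avoid A151 because it inhibits the DNA sensors cGAS and AIM2 too.

Naked mitochondrial DNA can be a weak stimulus. If only ODN 2006 works, add low-dose CD40L throughout, since anti-IgM costimulation would interfere with your ELISA. Day three is also early for both readouts, so extend to day five or six if signals are small.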